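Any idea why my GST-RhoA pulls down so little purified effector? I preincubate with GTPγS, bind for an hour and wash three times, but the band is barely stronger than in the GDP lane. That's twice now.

My bet is that the RhoA isn't loading. It purifies with GDP bound and exchanges very slowly in magnesium, so without an EDTA step both lanes are mostly RhoA-GDP. In order of likelihood:

1. Exchange is incomplete. Incubate with 0.2 to 1 mM fresh GTPγS (at least tenfold over RhoA) and 10 mM EDTA, comfortably above your magnesium, for 15 minutes at 30°C. Add MgCl2 to 30 mM and chill. Treat the GDP control identically, and keep 5 mM MgCl2 in all later buffers.

2. The complex is washing off. Many effectors dissociate within seconds, so use 2 to 5 µM effector and finish three cold washes within a few minutes.

3. Background is hiding the difference. If GST alone gives a similar band, use fewer beads and include 0.1% Triton X-100 and 150 mM NaCl.

4. One protein is inactive. Use fresh RhoA stored with magnesium and GDP, and try the effector's isolated binding domain in case it is autoinhibited.

Next time, run GST alone and, if available, a known binder such as Rhotekin RBD without a GST tag. If that binds selectively in the GTPγS lane, loading works and the problem is your effector or washes. If loading stays unreliable, use RhoA Q63L, or for a weak interaction, measure depletion from the supernatant without washing.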